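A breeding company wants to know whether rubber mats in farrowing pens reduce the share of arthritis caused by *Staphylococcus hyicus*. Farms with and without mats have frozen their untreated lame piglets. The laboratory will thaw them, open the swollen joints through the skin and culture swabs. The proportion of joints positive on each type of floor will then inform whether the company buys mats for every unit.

A positive swab can arise in two ways. Let p be the probability of recovering the organism from true infection, and c the probability of introducing it from skin. Assuming independence, the positive fraction is p + (1 − p)c. Flooring might change skin carriage, so the farms could differ through c alone.

The first task is therefore to shrink c. This species lives on skin, can multiply during thawing, and may escape brief heat within folds. A liquid disinfectant offers a second way to reach it. Put 70% alcohol on cleaned skin, let it dry, set the alcohol safely aside, and flame for 2–4 seconds before making a sterile incision.

Since c remains substantial, the second task is to gauge it. Where p is near zero, the positive fraction approaches c. Hence sample an outwardly normal opposite joint first, and compare affected with control joints within each floor type. Hidden infections make this only a rough baseline.

Support for the preparation is modest, so monitor mixed cultures per joint sampled in both groups.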